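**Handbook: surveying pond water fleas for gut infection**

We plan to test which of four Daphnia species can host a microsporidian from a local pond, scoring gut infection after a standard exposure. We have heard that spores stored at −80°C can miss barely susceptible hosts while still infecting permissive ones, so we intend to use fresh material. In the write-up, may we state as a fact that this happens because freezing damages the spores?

No. The effect is known for Nematocida ausubeli, which after a month at −80°C can fail in Oscheius tipulae while infecting essentially every Caenorhabditis elegans. Weakening during storage is the likely reason, but whether through freezing or ageing is unknown. The contrast also comes from separate assays, so host condition or effective dose could explain it. For Daphnia, treat it as a reason to check your negatives.

1. Maintain live infected cultures and have uninfected animals ready on extraction day. Count and use the spores within two hours. This avoids both freezing and ageing and is your best bet, though it is not proven superior side by side.

2. Divide one preparation equally among the species, with two clones each and two replicates per clone, because susceptibility may differ within a species. Use doses and temperatures established for your Daphnia system.

3. With every preparation, include unexposed animals, a permissive host and the least susceptible known host. The last matters most, since an inoculum may pass in an easy host and still miss a difficult one.

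4. If either positive control fails, examine host clone, dose and extraction before trusting negatives.

5. Score at the usual time and recheck negatives later, to allow for slow infections.

6. Record storage history and infected and total counts. Report zeros as no infection detected under those conditions. For n independent animals, the 95% upper bound on the infected fraction is about 3/n for that inoculum.

7. Before relying on negatives from frozen stock, compare an aliquot stored for the intended time with fresh spores, at equal doses in replicate groups of both control hosts. Similar infection in both justifies trying the stock, with the less susceptible control in every assay.

In the write-up, say: "We used fresh spores as a precaution, because stored spores of a nematode microsporidian can miss a marginal host, probably through weakening in storage."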